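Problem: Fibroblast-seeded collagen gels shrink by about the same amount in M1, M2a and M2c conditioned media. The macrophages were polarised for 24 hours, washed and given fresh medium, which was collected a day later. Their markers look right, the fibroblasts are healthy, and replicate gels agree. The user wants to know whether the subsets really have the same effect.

The wash may have discarded the difference. M1 cells release TNF-α, IL-1β and IL-18 early, and little may appear afterwards. First-day medium retains these cytokines, but its LPS/IFN-γ also alters compaction.

Measure the cytokines in each subset's 0–24 hour medium. Add recombinant versions to fresh medium at those concentrations, leaving out the polarising agents. Check that this cocktail, with the agents added back, compacts gels as the first-day medium does. If so, compare the cocktails alone. Otherwise, look for missing factors or incorrect doses. Evidence is limited, so confirm the loss by assaying your later medium too.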